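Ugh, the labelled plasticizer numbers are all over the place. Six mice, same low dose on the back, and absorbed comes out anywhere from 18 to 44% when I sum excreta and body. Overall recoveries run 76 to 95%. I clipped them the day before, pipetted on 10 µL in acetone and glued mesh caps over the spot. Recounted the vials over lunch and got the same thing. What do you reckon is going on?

I reckon label is escaping the site. Plasticizers stay oily, so they creep under or rub through mesh, then get licked up or contaminate excreta, mimicking absorption. Next I'd suspect uneven dosing, since acetone drips from ordinary pipettes, then label trapped in the glue. Mice may also exhale absorbed label as CO₂, even when rats don't, which would make your sum too low.

Extract the caps with their glue, and count surrounding fur and solvent cage washes separately. Hot fur suggests escape, while hot glue explains low recovery. Pipette six mock doses into vials to check delivery.

Next time, use a glass syringe, apply slowly inside a ring whose glue has cured, and fit a raised cover. Trap expired air throughout in isopropanol, then sodium hydroxide, and count exhaled label as absorbed. Avoid soft plastics, which soak up plasticizer. If the scatter persists, excised skin in diffusion cells takes grooming out of it.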